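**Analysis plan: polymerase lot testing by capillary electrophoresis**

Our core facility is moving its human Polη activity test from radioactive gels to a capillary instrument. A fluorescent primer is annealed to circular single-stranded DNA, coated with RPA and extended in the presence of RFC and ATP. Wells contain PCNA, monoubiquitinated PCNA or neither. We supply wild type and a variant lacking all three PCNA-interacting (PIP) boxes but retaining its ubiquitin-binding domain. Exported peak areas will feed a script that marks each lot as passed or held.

The template is a circle with RFC present, so clamps are loaded and cannot slide off an end, whichever instrument reads the products. Loading apparently hinders access to the primer terminus, and a variant without PIP boxes cannot overcome this. Its ubiquitin-binding domain cannot stimulate synthesis without a PIP box either. The script must therefore expect a decrease with both clamps. A pass window centered on no change, or on rescue by ubiquitin, would hold good lots.

For each trace, we will divide the peak area beyond a fixed length by the total primer and product area. Each clamp value will then be divided by that lot's no-clamp value. Traces with saturated peaks, or baselines too weak to show a decline, will be rerun.

A variant lot passes when no-clamp activity matches the reference, both ratios are below one, and parallel wild-type ratios exceed one. Flat responses trigger loading and saturation checks. Increases trigger identity and contamination checks. Because existing evidence is qualitative and gel-based, replicate verified lots will establish thresholds on this instrument.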